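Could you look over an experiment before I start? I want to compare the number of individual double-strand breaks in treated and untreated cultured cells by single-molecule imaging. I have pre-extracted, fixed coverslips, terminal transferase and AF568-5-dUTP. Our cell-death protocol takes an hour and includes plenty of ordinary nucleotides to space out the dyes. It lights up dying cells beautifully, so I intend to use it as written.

Change the nucleotide balance and the incubation first. A dying cell contains so many ends that it glows even when only some carry dye. Your measurement depends on how many ends receive any dye at all. The transferase seems to incorporate bulky nucleotides slowly, so abundant spacers can build whole tails that you will never see.

1. Give each coverslip about 100 µL of reaction buffer with 50 µM AF568-5-dUTP, just 10 µM total natural dNTPs and about 4 µL of TUNEL kit enzyme.
2. Leave it for 12 hours at 37 °C in a well-humidified, lightproof box.
3. Rinse three times in PBS and block for 30 minutes before further staining.

Treat this as a starting point, because nobody has established what fraction of breaks it finds. On identically treated samples, try several dNTP levels and times, and work where counts above background stop rising while an enzyme-free sample remains sparse. Other free 3′ ends can also be labelled, so confirm that a known break inducer increases overlap with Ku or MRE11, after allowing for chance overlap.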